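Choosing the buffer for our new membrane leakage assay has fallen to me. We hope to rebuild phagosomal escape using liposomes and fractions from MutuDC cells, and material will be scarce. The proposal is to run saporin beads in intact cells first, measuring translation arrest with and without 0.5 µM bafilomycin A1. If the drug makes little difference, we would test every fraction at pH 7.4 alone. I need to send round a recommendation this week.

Committing to pH 7.4 assumes that escape works at neutrality, and this pilot may never test that. Bafilomycin at 0.5 µM leaves MutuDC phagosomes with a trace of acidification while saporin goes on escaping. Ammonium chloride, by contrast, shuts measured escape off. If slight acidity is the trigger, we could waste our fractions in an unsuitable buffer. That explanation is only a possibility, since the base could also affect swelling, trafficking or release from beads.

Published findings conflict between labs, so I need evidence from our cells. The pilot will include both drugs and vehicle, plus pHrodo beads to follow acidity in cells with one bead each. I will make sure that ionophore-clamped controls at neutrality and around pH 6.5 read differently. My starting ammonium chloride dose will be just enough to level the trace, with controls for cargo release and reporter function.

Escape in verifiably neutral phagosomes would justify starting with the single buffer. Short of that, I will recommend splitting each fraction between pH 7.4 and a mildly acidic buffer.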